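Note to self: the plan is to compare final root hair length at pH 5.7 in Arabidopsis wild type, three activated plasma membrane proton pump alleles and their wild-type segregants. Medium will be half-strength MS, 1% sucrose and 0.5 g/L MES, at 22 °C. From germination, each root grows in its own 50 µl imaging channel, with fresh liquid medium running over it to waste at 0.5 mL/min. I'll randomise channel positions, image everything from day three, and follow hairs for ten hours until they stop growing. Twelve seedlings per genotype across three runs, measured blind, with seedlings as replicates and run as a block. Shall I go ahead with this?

Activated pumps export more protons, so if the mutants grew longer hairs, my first worry would be that they had acidified their surroundings and were no longer being compared at pH 5.7. The MES is only about 2.5 mM, which might not hold in a small standing volume. Here, though, 0.5 mL/min through 50 µl replaces the medium ten times a minute, from germination, with nothing recirculated. Bulk acidification, nutrient depletion and accumulated exudates have little opportunity to develop, and separate channels prevent neighbours from affecting one another. The wall itself may remain more acidic in the mutants, but that is part of what the pump does at this external pH.

Could a difference come from something else? Background mutations are addressed by the segregants and by agreement among three alleles. Faster elongation could masquerade as greater final length in a snapshot, but I am following hairs until they stop. Randomised positions, blind measurement and blocking by run cover the likely technical biases, and treating seedlings as replicates avoids inflating the sample with individual hairs.

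If the genotypes came out alike, I would ask whether the flow had washed away an effect that depends on acidifying the medium. It might have, but my question is about length at pH 5.7, so that would still be a valid answer. Flow could also influence hairs mechanically, yet all genotypes experience it from germination, with no transfer shock just before imaging, and any widespread bursting or stunting would be visible in the recordings. Ten hours should comfortably cover the growth of an individual hair, so truncation is unlikely to hide a difference. Twelve seedlings per genotype could miss a subtle effect, and the confidence intervals will show how large an effect remains plausible.

None of these alternatives gives me a reason to alter the design. I'll run it as written.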